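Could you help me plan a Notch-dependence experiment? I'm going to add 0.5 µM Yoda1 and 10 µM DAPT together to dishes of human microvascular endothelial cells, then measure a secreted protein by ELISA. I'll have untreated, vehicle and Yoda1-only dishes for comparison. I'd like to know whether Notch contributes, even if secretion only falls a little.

The usual approach assigns any DAPT-sensitive secretion to Notch, but DAPT also weakens the Yoda1 calcium response. In static cardiac microvascular cultures, limited evidence puts that loss near 30%. First measure calcium with and without each inhibitor, using your ELISA's cells, doses and timing. Include 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage in those cultures with no detectable calcium change. If DAPT spares your calcium signal, this confound is unlikely. Otherwise, claim pathway involvement only if a calcium-sparing blocker also lowers secretion, and call a DAPT-only reduction inconclusive.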